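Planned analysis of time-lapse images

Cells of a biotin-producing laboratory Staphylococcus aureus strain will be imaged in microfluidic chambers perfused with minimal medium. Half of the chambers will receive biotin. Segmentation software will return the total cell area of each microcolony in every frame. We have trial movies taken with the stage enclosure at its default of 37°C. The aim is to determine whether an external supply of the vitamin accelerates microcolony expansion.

Growth rate reveals a vitamin's benefit only when the cell's own supply is holding it back, and that can change with temperature. At 37°C, biotin may leave S. aureus growth unchanged, however precisely we image it. We will therefore film both treatments at 30°C first, followed by 37°C and a warmer setting.

The feed will be depleted with streptavidin, then used either plain or with 4 nM biotin. Cells will be washed before loading. A synthesis-deficient strain should show sustained expansion only in the supplemented feed. Since cool cultures can take hours to double, recordings will span several doublings of the slower group.

We will fit ln(total cell area) against time before crowding begins and convert each slope to an area doubling time with ln2/slope. Treatment contrasts will not be pooled across temperatures, because pooling could obscure a response confined to one of them.

Other groups' experience is inconsistent, so we will verify any response on separately prepared chips. A null result will be stated only for the temperature and medium concerned.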